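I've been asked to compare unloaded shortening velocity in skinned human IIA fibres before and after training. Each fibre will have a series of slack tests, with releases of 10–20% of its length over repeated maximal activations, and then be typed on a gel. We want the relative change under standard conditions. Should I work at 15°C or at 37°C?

A training shift in fibre types could masquerade as a speed change, but typing every fibre deals with that.

Choosing the cold means trusting a reputation for fragility, and reputations mislead when they are carried from harsh procedures to mild ones. Human I and IIA fibres can manage three minutes at 37°C with about 5% excluded, given glutaraldehyde-fixed ends, a first activation at 15°C and tiny oscillations. Probably the mechanical gentleness explains much of that.

Is mine a mild procedure, then? My releases are hundreds of times larger than those 0.05% oscillations, and each fibre must shorten and be re-extended repeatedly. The encouraging survival figure doesn't cover this, whereas slack testing in the cold is long established and gives the comparison we want. I'll run both sets at 15°C, with our ordinary mounting and rejection criteria, and report the velocities at that temperature.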